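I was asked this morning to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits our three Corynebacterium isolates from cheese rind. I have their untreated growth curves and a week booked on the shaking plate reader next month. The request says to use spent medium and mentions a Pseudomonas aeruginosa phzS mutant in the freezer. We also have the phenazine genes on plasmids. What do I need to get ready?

A blocked pathway does not guarantee that its intermediate collects in the medium. Overnight LB supernatant from a phzS mutant can be nearly devoid of 5MPCA, perhaps because production needs part of PhzS or because Pseudomonas diverts the compound. I could miss real sensitivity or measure some other secretion. The evidence is narrow and labs disagree, so I will analyze that mutant's supernatant, but plan around Escherichia coli K-12.

The construct matters most. I need constitutive phzA-G, phzM and phzS frameshifted at nucleotide 998 on a low- to medium-copy plasmid. I will recreate that allele, since simply dropping the gene is untested, then sequence the plasmid and retransform a fresh host. My control strains will carry empty vector, phzA-G alone or the intact pathway.

All four will shake overnight in LB at 30 °C. Removing selection costs yield, so I will keep it if the rind isolates tolerate the antibiotic, and equalize carryover. Harvesting takes five minutes at 7,000 × g, followed by a 0.22 µm filter.

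Next I will mix an aliquot 1:1 with methanol for positive-mode LC-MS, looking within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. The three controls should lack 5MPCA. Redness and absorbance at 500 nm cannot settle this, because other compounds contribute.

Reduction makes the filtrate more active, so everything, controls included, gets 5 mM dithiothreitol right before use. These targets are new, which means titrating dithiothreitol and testing it by itself first.

I will run twofold dilutions from undiluted filtrate, as inhibition may need at least half strength. The plates need good aeration because activity vanishes without oxygen. Equally diluted controls will account for depleted nutrients.

My report will credit any effect to 5MPCA together with pyorubin, the red derivatives that it forms spontaneously.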